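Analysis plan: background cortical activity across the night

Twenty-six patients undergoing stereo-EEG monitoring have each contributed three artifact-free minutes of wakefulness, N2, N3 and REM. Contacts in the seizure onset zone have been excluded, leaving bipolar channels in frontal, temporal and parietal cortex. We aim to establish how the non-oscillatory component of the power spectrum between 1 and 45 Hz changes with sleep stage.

These recordings are intracranial, and the band is wide enough to contain a bend. Because a straight-line slope mixes the bend's position with the steepness beyond it, our primary outcome will be knee frequency.

We predict that the knee will be highest in wakefulness and lowest in N3. The knee-model exponent should be higher awake but similar across N2, N3 and REM, reproducing neither the broadband ordering (N3 steepest) nor the 30–45 Hz ordering (often REM steepest). These expectations rest on limited evidence and will be tested.

Welch spectra from 15-second windows will be fitted with log10 P = b − log10(k + f^χ), allowing eight peaks at most, each 1–12 Hz wide. Knee frequency is k^(1/χ), and out-of-range estimates will be flagged. We will refit with k = 0 and compare BIC within stages, since spurious peaks can keep R² high.

Patient-median knees will enter corrected paired tests. Exponents will be tested for equivalence within our chosen margin of ±0.2. We will report both exponents, interpreting a steeper line with a lower knee and stable χ as a knee shift.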